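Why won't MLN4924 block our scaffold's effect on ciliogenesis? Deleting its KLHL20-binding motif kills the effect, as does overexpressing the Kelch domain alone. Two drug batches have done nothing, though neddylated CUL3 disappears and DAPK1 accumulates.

Most likely your scaffold needs the motif but not KLHL20's ligase activity, and it may not need KLHL20 at all. Loss of neddylated CUL3 and accumulation of DAPK1 show that the drug works. The deletion removes the motif and excess Kelch domain covers it, so both could exclude any partner that binds there. I would consider three explanations:

- Another protein uses the same motif. The effect should then survive KLHL20 knockout and still need the motif, and IP-MS comparing wild-type and deleted scaffold is the next step.
- KLHL20 acts as a binding partner, perhaps positioning the scaffold. Knockout should abolish the effect, and a KLHL20 mutant unable to bind CUL3 should restore it.
- The scaffold inhibits KLHL20, protecting a substrate. MLN4924 would then mimic the scaffold, so this is unlikely if the drug alone leaves cilia unchanged. Check whether the scaffold by itself raises DAPK1.

Evidence that such motifs work without their ligase is mixed, so check in your cells. The quickest way is a KLHL20 knockout pool, with wild-type, deleted or no scaffold, rescued with wild-type or CUL3-binding-defective KLHL20. Confirm by co-IP that the KLHL20 mutant retains the scaffold and loses CUL3. If the effect survives, confirm in null clones, since residual KLHL20 in a pool or after siRNA may be enough.

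Check timing too, since ubiquitination may already have done its job if the scaffold was expressed before treatment. Add 0.3 to 1 µM drug just before inducing the scaffold, keep exposure to about 24 hours, and include a drug-only control because cell cycle changes affect ciliation.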